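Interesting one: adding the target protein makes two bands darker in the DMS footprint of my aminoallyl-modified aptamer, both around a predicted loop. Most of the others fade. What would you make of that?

Most likely the protein holds that loop in a conformation that exposes two guanines, while contacting or stabilising the rest. Enhancements like this are common in DMS footprints and can also arise when a hydrophobic pocket at the interface concentrates the reagent. They suggest a local change on binding, though they don't prove contact.

First check that both bands really are Gs, using a DMS ladder from the same modified strand, since aminoallyl groups shift mobility. Aminoallyl-dU can also give bands with DMS and piperidine, so count those positions too, and don't read a change at one as guanine exposure. If in doubt, a ladder from a version made with thymine should lack them. Then run aptamer plus protein without DMS, through the usual piperidine step. If the bands still darken, suspect nicking by a contaminating nuclease or cleavage at a modified base. Omitting piperidine too separates these, as nicks will remain.

The widespread fading deserves a control of its own, because protein and storage buffer components such as DTT consume DMS. Compare with matched buffer and a similar mass of a nonbinding protein, keep at least 70% of the strand uncleaved, and normalise to Gs outside the binding region.

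I'd then titrate from about a tenth to ten times the Kd, with aptamer below the Kd if signal allows. If enhancement and protection develop together, they probably report the same binding event. Changing each confirmed G to A and measuring affinity will then show whether those bases matter for binding or are simply pushed outwards.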